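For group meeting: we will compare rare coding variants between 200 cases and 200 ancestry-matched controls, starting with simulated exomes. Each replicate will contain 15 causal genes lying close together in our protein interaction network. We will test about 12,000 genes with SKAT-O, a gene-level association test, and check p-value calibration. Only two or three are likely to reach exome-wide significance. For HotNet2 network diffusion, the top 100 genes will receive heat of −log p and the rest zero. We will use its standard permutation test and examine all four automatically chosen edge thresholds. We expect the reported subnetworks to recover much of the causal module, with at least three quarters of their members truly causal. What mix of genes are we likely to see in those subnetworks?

A causal gene must first enter the top 100, then stay connected after diffusion, and finally appear in a reported subnetwork.

The top 100 of 12,000 corresponds to roughly p < 0.008. Two or three causal genes should pass easily, but the others may have too few carriers among 400 people. If, for illustration, five to eight pass, then 92 to 95 heated genes are non-causal, and there can never be fewer than 85. Good calibration does not remove these, because they are the expected tail of the null distribution.

Using base-ten logarithms, those null genes average about 2.5 units of heat, against 5.4 at exome-wide significance. Most of the heat therefore belongs to noise.

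Diffusion might seem to rescue the missing causal genes, since they lie close together. However, HotNet2 reports strongly connected components, which require heat to flow both into and out of each member. A gene with zero initial heat receives some but sends none, so it cannot join. Recovery is capped at the causal genes already selected.

Proximity should help those genes group together, but heated null genes can attach to them or form their own clusters. The automatic thresholds do not prevent this, since they are chosen to allow components up to set sizes, typically 5, 10, 15 and 20, in randomised data. Strict thresholds may isolate a small, purer core, while looser ones admit more noise. The permutation test assesses the number of components of at least a given size, so even significance does not validate individual members.

The reported subnetworks are therefore likely to contain a few causal genes among a majority of chance-associated ones, with much of the module missing. Broad recovery at three-quarters purity is unlikely at any of the four thresholds.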